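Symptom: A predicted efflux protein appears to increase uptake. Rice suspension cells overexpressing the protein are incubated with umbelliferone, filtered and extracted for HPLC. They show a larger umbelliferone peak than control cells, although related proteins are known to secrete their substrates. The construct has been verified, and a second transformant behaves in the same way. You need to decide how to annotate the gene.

Measure umbelliferone together with its glycosides, in the medium as well as the cells, before changing the annotation. Cells that glycosylate it quickly store most of it outside the peak you integrated. Efflux can reduce this reserve while free umbelliferone climbs, and another transformant will repeat the effect.

Collect and promptly freeze both fractions from equally dense, identically treated cultures, including unfed blanks. Extract cells with acidified methanol, then exchange the solvent for enzyme buffer. Assay extracts and media before and after β-glucosidase digestion, confirming complete hydrolysis with a glucoside standard spiked into a spare aliquot. The digested samples give the totals.

Convert these to moles per culture and calculate cell total/(cell total + medium total). Verify that the combined totals recover a similar, high share of the dose in every line. A reduced fraction with more in the medium supports efflux despite the larger peak, while the converse supports uptake. An unchanged fraction suggests that metabolism or compartmentation raised the peak. This test cannot reveal whether the parent or a glycoside crosses the membrane.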